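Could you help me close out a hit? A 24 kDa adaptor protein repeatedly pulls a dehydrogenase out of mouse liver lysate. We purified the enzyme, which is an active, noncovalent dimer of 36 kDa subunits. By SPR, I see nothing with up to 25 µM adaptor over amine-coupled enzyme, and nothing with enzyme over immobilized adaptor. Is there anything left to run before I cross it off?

Yes, test the enzyme as a monomer. Your adaptor may catch free subunits in lysate by their dimerization face. Purified enzyme is mostly assembled, so that face stays buried whichever partner is on the chip.

Couple the enzyme sparsely with light activation, so most dimers attach through one subunit, and record the immobilized response. Pulse with 10 mM glycine for 30–60 seconds, starting at pH 3 and approaching pH 2 only as needed. Back in running buffer, confirm that the immobilized signal has halved. This is your evidence that the untethered subunits have left.

Now reinject adaptor at 0.05–25 µM. For one site per subunit, Rmax is the remaining response × 24/36. Acid can make proteins sticky, so check that unrelated analytes ignore this surface and that the adaptor ignores an unrelated acid-treated protein.

Keep the hit if binding is specific and concentration dependent, and cross it off if the halved surface stays blank. Without halving, it remains unresolved. Evidence for this approach is limited, and it will not work if the subunits unfold irreversibly.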